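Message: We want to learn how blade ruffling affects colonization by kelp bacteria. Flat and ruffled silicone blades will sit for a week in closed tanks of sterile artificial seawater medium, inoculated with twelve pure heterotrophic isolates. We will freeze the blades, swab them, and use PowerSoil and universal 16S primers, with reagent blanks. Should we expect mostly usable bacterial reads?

Reply: Kit contamination is the familiar fear with thin biofilms, but your blanks and known membership will expose it.

Rubbing a film off its support raises another possibility, that the support adds template of its own. On real kelp, swabs damage cells, probably explaining why they give more chloroplast reads than detergent–enzyme washing followed by slow and fast spins. Bead kits can increase that carryover, and kelp's inhibitors make purity more important than yield.

Those problems require algal tissue, however. Your blades are silicone, and neither the medium nor the inoculum supplies chloroplasts. There are no host cells to rupture, however firmly you rub. Expect essentially all good-quality reads to be bacterial, and go ahead with the swabs and PowerSoil.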